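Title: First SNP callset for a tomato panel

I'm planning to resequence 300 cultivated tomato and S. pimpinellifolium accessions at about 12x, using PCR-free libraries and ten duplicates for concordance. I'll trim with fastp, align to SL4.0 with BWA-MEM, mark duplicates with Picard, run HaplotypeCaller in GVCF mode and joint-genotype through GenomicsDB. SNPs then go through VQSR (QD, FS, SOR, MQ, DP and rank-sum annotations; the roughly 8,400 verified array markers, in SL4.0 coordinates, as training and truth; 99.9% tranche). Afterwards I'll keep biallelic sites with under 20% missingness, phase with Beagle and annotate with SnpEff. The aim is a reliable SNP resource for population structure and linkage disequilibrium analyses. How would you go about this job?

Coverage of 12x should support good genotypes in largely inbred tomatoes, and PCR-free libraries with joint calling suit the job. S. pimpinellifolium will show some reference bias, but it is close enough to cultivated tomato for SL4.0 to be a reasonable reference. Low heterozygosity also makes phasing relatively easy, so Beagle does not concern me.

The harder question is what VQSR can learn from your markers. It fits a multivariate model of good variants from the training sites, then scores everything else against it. Will all 8,400 markers look like good variants in your reads? Verification shows that each polymorphism exists, but the model sees only the annotations from your own callset at that position. A real marker in duplicated sequence, or beside an indel in a wild accession, can have low mapping quality or strong strand bias. Among thousands of markers, some probably will, and they would teach the model that such profiles are trustworthy.

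The tranche compounds this. Retaining 99.9% of the truth set allows only about eight markers to fail. If even one in a hundred is badly called, that is over eighty sites, so the cutoff must sink to keep most of them, admitting similar artefacts across the genome. Those false SNPs could blur population clusters and make linkage disequilibrium appear to decay faster. Your duplicates could still agree, because mapping errors recur in both copies.

I would add one step. Extract the markers from your raw joint calls and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these cutoffs against your distributions. Use the survivors as both training and truth, then recalibrate the raw callset at 99.9%.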